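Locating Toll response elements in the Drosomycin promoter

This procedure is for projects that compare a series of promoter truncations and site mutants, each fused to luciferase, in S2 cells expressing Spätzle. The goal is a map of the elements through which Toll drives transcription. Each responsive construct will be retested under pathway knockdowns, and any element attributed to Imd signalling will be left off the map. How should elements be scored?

The rule for leaving elements off the map is the sensitive part, because it depends on which knockdown represents Imd signalling. Relish is the obvious pick. However, in one S2 stock at least, Relish dsRNA lowers Spätzle-induced Drosomycin reporter activity while Imd dsRNA does not. In such cells, excluding everything sensitive to Relish could remove real Toll elements.

1. Make Imd dsRNA the negative control and MyD88 dsRNA the blocking control, with GFP dsRNA as the reference. This choice matters most, because it asks directly which adaptor the response needs.
2. Use 0.4 μg dsRNA per 1.2×10^5 cells in 96-well plates at 26°C. Add it together with the Spätzle, reporter and normaliser plasmids, and read at 48 h. Fixed conditions keep constructs comparable.
3. Start with the full-length promoter, in triplicate, with and without Spätzle. Include Relish dsRNA as a fourth treatment, because its effect is not the same in every lab. Proceed once MyD88 knockdown blocks induction and Imd knockdown spares it.
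4. In parallel wells without Spätzle, stimulate an Attacin A reporter for 4 h with heat-killed E. coli. Both Imd and Relish dsRNAs must suppress it, since an inactive dsRNA would also spare Drosomycin.
5. Compare normalised Drosomycin signals for Relish and GFP in the Spätzle wells. A lower Relish signal disqualifies it as a negative control, while an equal one permits it.
6. Measure every promoter variant with and without Spätzle. This separates loss of inducibility from general loss of activity.
7. Retest responsive variants with GFP, MyD88 and Imd dsRNAs, since an altered promoter may behave differently. Do not label a site as bound by Relish from knockdown alone, because the effect might be indirect.
8. Put an element on the Toll map when disrupting it reduces an induction that needs MyD88 and survives Imd silencing.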